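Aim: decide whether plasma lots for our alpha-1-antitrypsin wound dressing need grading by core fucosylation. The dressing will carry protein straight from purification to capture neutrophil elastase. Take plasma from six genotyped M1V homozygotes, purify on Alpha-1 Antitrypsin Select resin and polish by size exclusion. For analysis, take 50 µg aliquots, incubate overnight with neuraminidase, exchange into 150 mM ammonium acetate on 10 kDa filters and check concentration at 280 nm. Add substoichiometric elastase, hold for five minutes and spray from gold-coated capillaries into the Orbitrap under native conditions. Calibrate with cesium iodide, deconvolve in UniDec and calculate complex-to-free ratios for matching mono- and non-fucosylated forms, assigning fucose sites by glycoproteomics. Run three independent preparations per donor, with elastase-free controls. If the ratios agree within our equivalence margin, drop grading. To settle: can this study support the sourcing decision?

The protein going into the dressing keeps its sialic acids, whereas the protein meeting elastase in your assay has lost them. Neuraminidase simplifies the spectra, but it also removes much of the glycans' negative charge before they encounter a strongly cationic protease. That could change association rates and how the glycans sit against the protein. An effect of core fucose might exist only on the sialylated molecule, so equivalence after digestion need not carry over. Every replicate and control shares this gap.

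Other steps look less threatening. The 10 kDa filters should retain antitrypsin, and closely matched glycoforms should ionize similarly. Capture will probably finish well within five minutes, but with limiting elastase and essentially irreversible binding, the glycoforms compete, so their shares still reflect relative capture rates. Using one genotype also usefully removes sequence variation from the mass assignments.

Identifying the fucose is harder. Core and antennary fucose add the same mass, so a monofucosylated peak can contain both, diluting a core-specific effect. Glycoproteomics of the starting material describes that mixture without showing which members reacted. Neutrophil elastase also carries fucosylated glycans, so an extra fucose in the complex could belong to either partner. Simply omitting neuraminidase would worsen assignment, since two fucoses and one sialic acid differ by only about one dalton.

I am fairly confident that the study as written risks a falsely reassuring answer, though core fucose may indeed prove unimportant. I would make two changes before using it for sourcing. First, run the elastase competition on untreated protein as it would enter the dressing, and desialylate only after capture is complete, if analysis requires it. Second, separate complex from free antitrypsin and compare their antitrypsin glycopeptides with a method that distinguishes core from antennary fucose, which also excludes the contribution from elastase. Drop grading only if that comparison falls within your equivalence margin.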